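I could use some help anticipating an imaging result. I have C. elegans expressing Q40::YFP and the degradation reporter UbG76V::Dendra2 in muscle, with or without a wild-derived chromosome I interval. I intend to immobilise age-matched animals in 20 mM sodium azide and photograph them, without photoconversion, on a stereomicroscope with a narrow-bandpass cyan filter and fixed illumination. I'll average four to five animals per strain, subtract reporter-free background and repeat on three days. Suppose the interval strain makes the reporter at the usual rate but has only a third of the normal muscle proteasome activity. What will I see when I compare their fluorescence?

Let's follow the reporter. Both strains make it equally fast, and it then matures, gets degraded or accumulates. If clearance falls to a third, the steady-state pool roughly triples. Without photoconversion we see that whole mature pool, which is a fair readout because synthesis is matched.

Could the increase be hidden? Spare proteasome capacity, or too little time to reach steady state, would shrink it. To erase it, though, muscle would have to lose two-thirds of its activity with almost no effect on a dedicated substrate, which is unlikely in cells already burdened with Q40. Azide depletes ATP, but minutes of exposure barely alter a pool built over hours.

Next we follow the light. A cyan set excites green Dendra2 inefficiently and collects only the blue edge of its emission, but it loses the same fraction in both strains. It also rejects nearly all YFP emission, which could otherwise swamp the reporter. Subtracting reporter-free background removes the average autofluorescence, leaving a dim but proportional signal.

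We should see clearly brighter muscle in the interval strain, roughly two- to threefold after background subtraction, although the ratio will not be an exact measure of proteasome activity.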